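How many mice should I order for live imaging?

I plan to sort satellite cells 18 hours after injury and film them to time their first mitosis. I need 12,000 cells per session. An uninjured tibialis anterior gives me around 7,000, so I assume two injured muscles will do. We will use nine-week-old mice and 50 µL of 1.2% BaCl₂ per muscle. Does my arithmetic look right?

**Best answer:** Change the injection to 10 µL of 1.2% BaCl₂ before you order anything. Your calculation assumes that satellite cells survive the injury, but 50 µL wipes out most of them by 18 hours. It also makes the remainder divide later, shifting the very event you want to film. Pooling more muscles would leave that delay in place.

The smaller dose still costs you roughly half the cells, and yields scatter considerably. Use muscles needed = cells required ÷ conservative yield. With a starting allowance of 1,800 cells, 12,000 ÷ 1,800 rounds up to seven muscles per session.

Replace that allowance with your own figure after a small pilot that includes uninjured mice. Check Pax7 staining and fibre damage at several depths, since missed areas add resting cells to your movies. If coverage is patchy, work on needle position before adding liquid.

Support for 10 µL is narrow, and another small volume might work equally well. People get away with 50 µL in regeneration experiments because proliferation has largely caught up by day four.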